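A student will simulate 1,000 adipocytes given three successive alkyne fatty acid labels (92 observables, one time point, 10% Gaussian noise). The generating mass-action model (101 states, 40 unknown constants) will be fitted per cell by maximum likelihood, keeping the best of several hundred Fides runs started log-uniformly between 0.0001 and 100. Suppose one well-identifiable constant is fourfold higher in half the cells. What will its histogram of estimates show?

I start from the fact that the fitted model is the one that generated the data, so there is no model mismatch to displace the estimates. There is only one time point, but the successive labels encode timing, and this particular constant is stated to be well identifiable.

Could local minima spoil that? With 40 constants ranging over six orders of magnitude, I expect many individual runs to end badly. Only the best of several hundred is kept, though. As a rough illustration, if just 2% of starts reach the best basin, 300 starts miss it in about 0.2% of cells. To erase the pattern, failures would have to affect a large share of cells and move this constant by about twofold or more. Even an imperfect fit that matches the data well should place a well-constrained constant near its proper value, so I expect a few stray estimates at most. Seeing the best likelihood reached repeatedly would confirm this.

I also wonder whether noise, or compensation by poorly determined constants, could merge the groups. A fourfold difference is 0.60 on a log10 scale, and two equal, roughly normal peaks merge only when their standard deviations reach about half that separation, which is a twofold error. A constant that uncertain would hardly be well identifiable. With rough errors of 10 to 30%, the standard deviations would be only 0.04 to 0.11 log units. Other constants can wander widely without changing that.

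So I expect a clearly bimodal histogram, with about 500 cells in each peak, centred near the two true values and fourfold apart. On a logarithmic axis the peaks should be about 0.6 units apart and broadly similar in width. On a linear axis, the upper one will probably look wider and lower.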